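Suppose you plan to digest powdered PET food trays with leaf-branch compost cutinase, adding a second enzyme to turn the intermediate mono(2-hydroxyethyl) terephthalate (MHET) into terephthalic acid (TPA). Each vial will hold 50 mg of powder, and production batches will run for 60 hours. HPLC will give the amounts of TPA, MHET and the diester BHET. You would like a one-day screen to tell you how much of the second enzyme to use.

**1. Why might the purest one-day sample point to the wrong dose?**

Purity says nothing about how much plastic has dissolved. On dilute PET powder, free KL-MHETase makes FAST-PETase's product purer while lowering its 24-hour conversion, yet an intermediate dose leads by 48 hours. Labs differ in their findings, so test your cutinase pair directly.

**2. What should you run and calculate?**

Keep the cutinase loading fixed. Run it alone and at helper-to-cutinase molar ratios of 1:3 and 1:1, in triplicate, sampling at 24 and 60 hours. For these vials, conversion is 192.2 g/mol × total moles of (TPA + MHET + BHET) ÷ 0.050 g. Record purity, TPA's share of those moles, separately.

**3. How do the results set the dose?**

Compare each mixture with the cutinase alone at the same hour. If the mixtures never fall behind, add helper as usual within the tested range. If they lag and then pass it, take the dose with the highest 60-hour conversion. If they remain behind, first try a smaller dose, or add the helper after digestion.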